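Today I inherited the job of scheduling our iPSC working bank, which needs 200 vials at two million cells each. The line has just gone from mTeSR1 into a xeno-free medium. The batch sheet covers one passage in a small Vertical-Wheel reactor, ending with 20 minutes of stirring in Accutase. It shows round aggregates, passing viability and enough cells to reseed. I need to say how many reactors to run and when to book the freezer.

A booking made straight from this sheet would assume that the harvest is sound and that later passages will repeat it. In an unfamiliar medium, stirring in enzyme can cost around half the cells, and growth may dwindle over subsequent passages. Passing viability offers no protection, since lysed and DNA-trapped cells drop out of the measurement. Nice aggregates do not settle it either.

What I am missing is how many cells were there before harvest. I'll get that from a reactor we can afford to lose, with an mTeSR1 control.

First I take 3 mL while the wheel keeps everything suspended, around 40–60 rpm, and log the remaining volume. The pelleted sample goes into 1 mL Accutase at 37°C for 20 minutes, with a flick every five and no trituration until the finish. I count three times and divide the mean by three for the concentration step. That density times the remaining volume gives the cells available.

Next I run the normal harvest, recording threads, residual clumps or clear liquid where I expect uniform cloudiness. Harvest density times resuspension volume gives the cells collected. Efficiency is 100% × collected / available, and repeated mTeSR1 harvests set the pass mark.

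If the reactor falls far behind the tube despite identical digestion time, shear becomes my first suspect, although that would not prove it. Merely trimming the incubation may achieve nothing. I'd try reduced speed, gentle dissociation off the reactor, and a Pluronic concentration series during growth. None is a demonstrated cure, so the bank stays in mTeSR1 until one passes.

I'll confirm the date after at least three consecutive reactor passages with our chosen harvest show stable efficiency, expansion and morphology, with log cumulative expansion linear over time. The reactor count is then 400 million divided by viable yield per reactor, rounded up with a margin.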